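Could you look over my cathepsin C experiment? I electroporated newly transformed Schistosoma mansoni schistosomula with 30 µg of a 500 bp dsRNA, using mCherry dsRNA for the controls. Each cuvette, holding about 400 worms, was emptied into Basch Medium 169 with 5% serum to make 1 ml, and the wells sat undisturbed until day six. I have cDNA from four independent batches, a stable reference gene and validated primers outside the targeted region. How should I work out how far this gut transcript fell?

Use the standard analysis. Delivery to the gut becomes a problem when young larvae are washed straight after the pulse, since silencing depends mostly on prolonged soaking. Your whole cuvette went into the well, giving 30 µg/ml for the six-day culture, so that concern does not apply.

Calculate ΔCt as target minus reference, then subtract each batch's mCherry ΔCt. Average the four differences and report knockdown as 1 − 2^(−ΔΔCt), with a confidence interval. Delivery results are mixed across laboratories, so let that interval confirm how well yours worked.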